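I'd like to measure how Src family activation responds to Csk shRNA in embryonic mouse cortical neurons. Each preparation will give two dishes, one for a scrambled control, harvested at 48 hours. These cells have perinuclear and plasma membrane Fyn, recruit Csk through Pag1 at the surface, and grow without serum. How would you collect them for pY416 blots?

Notice that only some of the molecules producing your signal are positioned to respond. Counting bystanders along with responders drags any effect toward zero. Mice tested on tones at a drinking port look less discriminating when every brief visit is scored, probably because many visits have nothing to do with drinking.

Your likely bystander is perinuclear Fyn, which has little Csk around it. Collect everything together and you may record no response, even with kinase activated near the membrane.

I would therefore isolate the surface-associated pool. Rock the intact cells in 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, and wash twice with 50 mM glycine. Scrape into 1% Triton X-100 buffer with protease and phosphatase inhibitors. Avoid SDS, which would strip the kinases from their labeled partners. After reserving input, incubate with streptavidin beads for an hour in the cold. Your measure is pull-down pY416 divided by input pY416, compared between the two dishes.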